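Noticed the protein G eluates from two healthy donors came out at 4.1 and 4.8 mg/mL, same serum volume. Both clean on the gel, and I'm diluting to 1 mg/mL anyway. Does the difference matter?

No, it doesn't matter. A difference of about 17% is well within the variation between healthy donors, whose serum IgG spans roughly 7 to 16 mg/mL, and small differences in column recovery or eluate volume add to that. Both preparations are clean, and diluting to 1 mg/mL puts them on the same footing.

For 1 mL of each, take 244 µL of the 4.1 mg/mL eluate plus 756 µL of buffer, and 208 µL of the 4.8 mg/mL eluate plus 792 µL of buffer. Freeze what you don't need in small aliquots and carry on.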